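Spinning down culture fluid is meant to tell us whether the protein Gag has assembled into non-infectious virus-like particles. Yet a mutant can give plenty of pelleted protein and no recognisable particles, probably because aggregates leave on membrane scraps that also sediment. It takes microscopy to tell.

Following consumption of the substrate NADH is meant to measure respiratory complex I. In yeast preparations, a contaminating enzyme can use it too, lending activity to inactive mutants. The solution is a substrate that the contaminant essentially cannot use. Both original methods accept contributions from an impostor.

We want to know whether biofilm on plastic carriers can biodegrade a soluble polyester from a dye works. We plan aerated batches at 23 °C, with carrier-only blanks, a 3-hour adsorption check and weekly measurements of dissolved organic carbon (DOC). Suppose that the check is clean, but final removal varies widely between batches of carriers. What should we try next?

Before averaging more batches, notice that this readout also has no way of identifying its contributors. Where two processes add up, the one we name is overestimated, and the scatter may belong to either. Falling DOC is our pellet or our NADH loss, and the impostor could be fragments collecting on biofilm and plastic. We might mistake good collectors for good degraders.

With suspended sludge, polymer removal can far exceed biodegradation despite a clean 3-hour check, probably because breakdown products sorb later. For carriers this is a suspicion, so test it. Put them in sealed bottles with pressure sensors and CO₂ traps, and measure oxygen uptake and DOC together for 28 days. Start from the sludge loading of 2.5–4 mg biological solids per mg test carbon, with matched blanks and a reference. Growth normally leaves oxygen some 10–20 points behind DOC. If the gap is much wider and net uptake is below 60% of theoretical demand, report removal and withhold the claim of biodegradation.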